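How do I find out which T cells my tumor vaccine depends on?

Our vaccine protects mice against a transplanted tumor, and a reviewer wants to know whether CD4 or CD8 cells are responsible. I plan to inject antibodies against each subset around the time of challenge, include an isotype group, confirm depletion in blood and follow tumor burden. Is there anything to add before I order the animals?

Stain your challenge cells for CD4 and CD8 first. Tumors can carry markers from other lineages, so the antibody may attack the tumor as well as the T cells. Slower growth then offsets lost immunity, and a protective subset looks dispensable. Neither your isotype group nor your blood counts would exclude this. How often it matters is uncertain, so check your own line.

Use the depleting clones with Fc block, a viability dye, isotype controls and splenocytes as a positive control. Repeat on tumor from untreated mice, gating out host lymphocytes, since expression can change in vivo.

If both samples are negative, go ahead, giving each antibody and its isotype to unvaccinated as well as vaccinated mice.

If either is positive, test that subset without exposing a susceptible tumor to the antibody. For example, knock the marker out of the tumor, then confirm that growth and vaccine protection are preserved and that any direct antibody effect is gone. Until direct action is excluded, unchanged or improved protection after depletion leaves the subset's role undetermined.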